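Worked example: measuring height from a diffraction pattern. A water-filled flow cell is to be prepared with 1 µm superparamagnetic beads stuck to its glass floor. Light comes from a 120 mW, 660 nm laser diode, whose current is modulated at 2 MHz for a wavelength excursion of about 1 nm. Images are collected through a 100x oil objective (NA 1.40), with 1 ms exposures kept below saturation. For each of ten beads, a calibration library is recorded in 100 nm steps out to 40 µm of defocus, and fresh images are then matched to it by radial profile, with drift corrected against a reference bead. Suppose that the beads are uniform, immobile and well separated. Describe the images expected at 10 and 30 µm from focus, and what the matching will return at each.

I'll follow the light from the diode. Each exposure averages 2,000 modulation cycles, so the camera sees a stable band about 1 nm wide, with a coherence length of roughly 660²/1 nm, or 0.4 mm. Reflections travelling millimetres farther lose their fringes. Could the bead's rings go too? Some light is absorbed, some passes straight on, and some scatters and interferes with that direct beam. Even at 30 µm defocus, the path difference across the useful rings is only several to a few tens of micrometres, far too short for appreciable washout.

The objective loses the steepest rays, and the remaining scattered light spreads farther with defocus, leaving faint outer rings in the noise. Radial averaging recovers much of the signal, and each bead's library contains the same losses and aberrations.

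I therefore expect clear concentric rings at 10 µm and a wider, fainter but trackable pattern at 30 µm, both on a fairly clean background. Matching should return about 10 and 30 µm in the library's coordinates, interpolating more finely than the 100 nm steps, with more scatter at 30 µm. These are defocus readings, since the beads remain on the floor.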